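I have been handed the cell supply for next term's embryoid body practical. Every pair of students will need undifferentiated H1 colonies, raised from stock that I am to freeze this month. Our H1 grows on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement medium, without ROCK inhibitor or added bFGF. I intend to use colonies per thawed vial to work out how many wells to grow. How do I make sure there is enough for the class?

Colonies per vial depends on how I harvest, so I must settle that before doing any arithmetic. My habit would be collagenase and a scraper, because isolated cells are known for surviving poorly. For H1 kept this way, that habit costs colonies: Accutase single cells give more after a thaw. Supplementing the recovery medium would cost me again, since bFGF lowers the number of colonies those cells form.

So I will confirm pluripotency markers and karyotype, take the cultures to single cells using the supplier's Accutase protocol, and freeze at one well per vial. A test vial will go onto mesenchymal feeders for 12 days with no added bFGF. I will count its undifferentiated, alkaline phosphatase-positive colonies before they merge. A second vial will provide cells for repeating the quality checks, because plentiful colonies can still be abnormal.

The number of wells to freeze is the colonies the class needs divided by colonies per vial, rounded up, plus test vials and spares. I will bank them all as single cells and write "mesenchymal feeders, no added bFGF" on the thawing sheet.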